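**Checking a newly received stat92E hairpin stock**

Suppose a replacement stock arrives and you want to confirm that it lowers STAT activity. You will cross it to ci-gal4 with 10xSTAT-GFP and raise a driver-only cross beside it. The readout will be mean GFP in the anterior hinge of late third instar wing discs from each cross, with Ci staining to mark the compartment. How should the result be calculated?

Use the ordinary comparison between genotypes. Anterior stat92E RNAi raises expression of the ligand Unpaired and increases signalling in the untargeted posterior, which distorts results when that posterior is the baseline. This assay takes its baseline from the anterior of separate discs, so it needs no change.

1. Keep both crosses on the same food and at the same temperature, because Gal4 activity and development depend on rearing conditions.
2. Dissect both at late third instar, since the reporter pattern changes with age.
3. Image them in one session at identical, non-saturating settings, so that intensities can be compared between discs.
4. Outline the anterior hinge using Ci and the tissue folds, so that you measure the same region in each genotype.
5. Subtract background and record one mean per disc, to give large and small discs equal weight.
6. Divide the hairpin group's mean by the driver-only mean, which gives the fraction of reporter signal remaining. Enter that value in the stock record, and accept the stock if the signal is clearly reduced.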